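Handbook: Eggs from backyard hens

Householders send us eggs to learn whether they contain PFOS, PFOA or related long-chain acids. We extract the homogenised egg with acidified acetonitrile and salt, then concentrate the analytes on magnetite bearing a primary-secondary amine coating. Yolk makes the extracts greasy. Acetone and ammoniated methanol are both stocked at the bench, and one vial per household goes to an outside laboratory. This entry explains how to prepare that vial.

1. Add labelled standards before extraction to correct for losses.
2. Freeze the extract at −20 °C for an hour and filter. Fat must go now, because washing loaded particles with acetone would also remove most long-chain PFAS. Weak anion-exchange cartridge habits do not carry over.
3. Dilute 1 mL twentyfold with water and adjust to pH 6, since the coating loses its positive charge near pH 8.
4. Vortex with 20 mg of particles for ten minutes and separate magnetically. More sorbent or time can reduce recovery.
5. Sonicate in 2 mL of acetone for 30 seconds and **keep this liquid as the sample**. No base is needed, and a subsequent ammoniated methanol eluate would probably contain only leftovers.
6. Remove the particles, evaporate nearly to dryness under nitrogen and redissolve in 200 µL of methanol. Ship in polypropylene without PTFE liners to avoid contamination.
7. Before accepting eggs, measure every fraction from blanks and spiked egg, because the procedure rests on one laboratory's milk work. For this check, add labelled standards after elution so that losses remain visible.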